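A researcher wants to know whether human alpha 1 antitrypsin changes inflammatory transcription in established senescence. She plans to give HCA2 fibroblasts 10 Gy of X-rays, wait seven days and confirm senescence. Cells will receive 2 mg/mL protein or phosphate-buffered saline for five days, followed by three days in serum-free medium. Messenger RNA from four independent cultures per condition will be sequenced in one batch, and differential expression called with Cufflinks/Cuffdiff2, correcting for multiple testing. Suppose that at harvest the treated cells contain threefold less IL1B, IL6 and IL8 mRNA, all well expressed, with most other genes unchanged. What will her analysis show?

A threefold reduction corresponds to a log2 fold change of about −1.6. For well-expressed transcripts, counting noise is small, so detection depends mainly on variation between cultures. With a rough coefficient of variation of 20–30% and four cultures per condition, the standard error would be about 0.2–0.3 log2 units, putting the effect five or more standard errors from zero. Because most genes are unchanged, normalisation should preserve that difference.

The three days without protein might allow an effect to fade, but the threefold difference is specified at harvest, so any fading is already included. Both groups also undergo the same serum withdrawal.

A more particular concern is that later Cuffdiff2 versions estimate p values by sampling, with a floor of 0.00005. Across roughly 12,000 tested genes, about a dozen must reach that floor for their adjusted values to reach 0.05. This would matter if only these three genes responded. However, they share NF-κB and C/EBPβ regulation with many other senescence-associated genes, so a threefold fall in all three would probably be accompanied by enough others, even with most of the transcriptome unchanged. If they did show minimum p values but nonsignificant q values, a count-based analysis such as DESeq2 would resolve it.

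Her analysis should therefore show IL1B, IL6 and IL8 as significantly downregulated, each at a log2 fold change near −1.6, against a largely unchanged background. This supports the conclusion that alpha 1 antitrypsin treatment lowers inflammatory transcript levels in established senescence.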